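Does an equal response mean an equal cause? Apparently not in bees. After learning a blend, they can extend the proboscis just as often to each ingredient, yet diluting the odours reveals that one was learnt best. A strong smell probably triggers the response even from a faint memory.

My other reading concerns parasite vacuoles, which still score as coated after losing much of their host defence protein. Generous interferon also masks a kinase's inhibition of coating, possibly through surplus protein. In each case, the score stops rising before the quantity behind it does.

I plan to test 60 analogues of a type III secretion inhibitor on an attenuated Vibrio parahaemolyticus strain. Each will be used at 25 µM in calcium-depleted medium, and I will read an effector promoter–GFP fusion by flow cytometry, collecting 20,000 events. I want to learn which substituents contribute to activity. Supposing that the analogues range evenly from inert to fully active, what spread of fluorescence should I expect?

I would be ranking graded defects by a secondary response, and such responses can level off well below full activity. Secretion is my memory strength or coat thickness, and GFP my score. I suspect that the strongest analogues will look dim while the middling ones bunch with the inert, so I would call helpful substituents essential.

In low-calcium Yersinia, yop reporters can ignore secretion losses of 30–50%, apparently responding only from about 70%. That rough figure may not transfer to Vibrio, but if the pattern does, neither more events nor looser gates should help. I'll quantify secreted protein for all 60, bright or dim, normalise to cell density, and plot GFP against it to look for a plateau. The ranking will come from secretion.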